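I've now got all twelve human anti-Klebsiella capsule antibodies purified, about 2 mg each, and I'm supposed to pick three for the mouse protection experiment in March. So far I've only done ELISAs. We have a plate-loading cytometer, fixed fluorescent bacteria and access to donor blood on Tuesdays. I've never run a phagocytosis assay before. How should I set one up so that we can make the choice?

I would run a 96-well flow uptake assay with fresh neutrophils, titrating all twelve antibodies together in both human and mouse complement. First confirm that your bacteria carry the challenge strain's capsule type and still bind the antibodies after fixation.

Isolate neutrophils by density gradient or negative selection and use them within a few hours. In HBSS with calcium, magnesium and 0.1% albumin, opsonize 500,000 bacteria per well for 15 minutes at 37°C with antibody (eight threefold dilutions from 10 µg/mL) and either 5% human serum or 2.5% serum from your mouse strain. Add 50,000 neutrophils, shake for 30 minutes at 37°C, then chill and fix. Record percent positive neutrophils and their fluorescence. For each serum, include no antibody, an irrelevant isotype, heat-inactivated serum and, if available, a positive antiserum. A cytochalasin D control estimates bacteria merely stuck outside.

Spend the first Tuesday testing each serum at 1 to 10% and a few bacterial ratios. Donors often have Klebsiella antibodies, so if background is high, absorb the serum with your bacteria on ice. Freeze one pool per species in single-use aliquots at minus 80°C. Then run duplicates with three different donors, which will use well under 100 µg of each antibody.

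Rank by EC50 and maximum uptake within each donor and serum. A human IgG1 that looks weak in human serum can still work in mouse serum and protect mice. That may not hold for Klebsiella, but check the mouse curves before dropping anything, and favor antibodies active in both. Because uptake does not guarantee killing, test the best five against the live challenge strain by colony counts, then choose three with low aggregate and endotoxin.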